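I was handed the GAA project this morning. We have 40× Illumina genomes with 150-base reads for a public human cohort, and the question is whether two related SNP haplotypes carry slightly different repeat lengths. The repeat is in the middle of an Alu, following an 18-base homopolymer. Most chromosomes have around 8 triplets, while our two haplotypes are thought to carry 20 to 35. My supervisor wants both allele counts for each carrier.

My first thought was to run ExpansionHunter, since 35 triplets fit in a read. But how many reads would cross them? With the homopolymer and two 10-base anchors, I expect (40/2) × (150 − 123 − 20)/150, or about one, before losing any to Alu mismapping.

Both ExpansionHunter and HipSTR can disagree with long-read amplicons in over half of carriers like mine. That may vary by locus, but I cannot build a comparison on it. HipSTR often returns just the short allele, so I couldn't even pick out which calls to redo.

I therefore need long-read amplicons for everyone I compare. I'll choose carriers by their short-read SNP haplotypes and order their DNA from the repository. Then I'll run long-range PCR from unique flanks, photograph the gel, and collect around 3,000 nanopore reads across the repeat per person. Everything gets one basecalling model and the same TRGT boundaries. If a carrier shows two short alleles, I'll examine the reads for dropout.

Deep nanopore counts can still be offset, so I won't write "exact" until a subset agrees with fragment analysis.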